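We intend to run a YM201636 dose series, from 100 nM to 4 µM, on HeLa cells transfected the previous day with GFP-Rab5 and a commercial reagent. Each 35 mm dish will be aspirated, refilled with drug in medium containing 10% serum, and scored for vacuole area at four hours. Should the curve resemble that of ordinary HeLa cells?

Your horizontal axis will record what you add to dishes still wet from another treatment. If carryover makes some of a compound unavailable, every label overstates the exposure, and potency is underestimated.

YM201636 is vulnerable here because it can readily precipitate with transfection reagents, for reasons not yet known. Your curve may shift to the right and become noisier, though I can't say how far, inviting the conclusion that Rab5 protects cells. Since 100 nM already has mild effects, the upper doses could lose much of their drug and still give vacuoles.

Put at least three washes, each about 2 mL of warm complete medium, between aspiration and dosing, and prepare the series in fresh medium. Run equally washed mock-transfected and untransfected cells alongside. Their curves should overlap. If the mock curve lies to the right, or drug dishes contain particles absent from transfected vehicle dishes, increase the washing before extending the dose range.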